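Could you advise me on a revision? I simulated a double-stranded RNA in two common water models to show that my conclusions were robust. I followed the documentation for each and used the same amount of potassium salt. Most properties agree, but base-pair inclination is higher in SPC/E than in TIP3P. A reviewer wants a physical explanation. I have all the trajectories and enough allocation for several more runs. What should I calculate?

The standard reply would compare hydration shells and attribute the shift to water structure. That overlooks the ion parameters, which normally change when you follow the documentation for a different water. Potassium parameterized for SPC/E tends to sit more in the major groove and on phosphates, where it plausibly reduces backbone repulsion and lets the helix compact. The same amount of salt can thus give different amounts of bound salt.

Spend your allocation as follows.

1. Compare the ion entries in your topologies. If they are identical, this explanation does not apply.
2. Otherwise, complete the grid of two waters by two ion sets. This is the essential step. Label the two unconventional pairings as diagnostic controls.
3. Hold box dimensions and ion numbers fixed. Excess salt alone can add about a degree of inclination, enough to obscure your answer.
4. Exclude two base pairs at either end when averaging, and avoid end-to-end length because of fraying. Start near a microsecond per run and obtain uncertainty from replicates.
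5. In each water, calculate inclination with the SPC/E ion set minus inclination with the TIP3P set. Report the mean of the two values as the ion effect. Subtract it from your original gap for the water effect. If the values differ beyond uncertainty, also report an interaction.
6. Tally cations by their distance to the closest RNA atom, placing shell boundaries at the distribution's minima, near 3.5 and 6.3 Å. Show whether binding and inclination rise together under the SPC/E ions in both waters.

Expect ions to be the larger cause, but let your controls decide, because support is limited and should not be extended to divalent ions or folded RNAs. Tell the reviewer that this identifies the source of the difference without ranking realism, and that the RNA force field generally matters more than either factor.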